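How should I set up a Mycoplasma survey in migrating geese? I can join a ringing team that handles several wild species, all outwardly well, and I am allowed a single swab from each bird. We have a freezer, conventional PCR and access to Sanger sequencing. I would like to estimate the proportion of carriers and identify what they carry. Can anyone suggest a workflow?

Most people would start with a throat swab, because the familiar chicken mycoplasmas inhabit the airways. In healthy geese that is likely to miss the great majority of carriers. **Spend your one swab on the cloaca.** Goose mycoplasmas are associated with that site and the reproductive tract, and the birds need not be farmed or ill to carry them there. Broad primers cannot rescue a sample from the wrong place.

1. Ease a sterile synthetic swab about 1–2 cm into the vent. Turn it against the wall so that you collect lining as well as faeces.
2. Put it in PCR-compatible medium or preservative, keep it cool, and freeze it that day at −20 °C or below. These handling details are conventional and have not been optimised.
3. Run a genus-specific 16S rRNA PCR with an internal amplification control. Faeces can inhibit PCR, so a negative with a failed control needs repeating.
4. Follow up positives with species-specific assays. Start with M. anserisalpingitidis, the likeliest find, then test for M. anseris, M. anatis and M. cloacale.
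5. Sequence the 16S product of anything still unidentified. Geese can carry unnamed mycoplasmas, so do not write these off as false positives.
6. Verify some M. anserisalpingitidis calls by partial rpoB sequencing.
7. Give positives divided by birds tested for each host species and swab site.

This advice rests on limited evidence, largely from shot birds in one region. It is firmer for greater white-fronted and bean geese than for greylags, and rates in your live birds may differ. If you can get fresh hunted carcasses, sample both ends and compare cloaca-only with throat-only positives.

A positive shows that DNA is present, without establishing disease or transmission. The site preference also does not carry over to respiratory cases or unrelated birds.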